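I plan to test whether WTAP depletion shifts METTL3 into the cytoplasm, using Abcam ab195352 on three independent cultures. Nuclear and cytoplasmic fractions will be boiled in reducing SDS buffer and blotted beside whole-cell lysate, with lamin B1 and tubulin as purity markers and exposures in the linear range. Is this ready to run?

Best answer: You are comparing two pools through one antibody, which can mislead if its site is tucked away in one of them. That requires a fold or a binding partner to survive until the antibody arrives. It may be why ab195352, although knockdown-validated, sees nuclei but little cytoplasmic METTL3 in fixed cells, making relocation look like nuclear loss. Imaging therefore calls for Proteintech 15073-1-AP, checked against fractions and tagged protein.

Your samples, though, are boiled in SDS, which unfolds the protein and strips its partners. On denaturing blots, ab195352 detects both pools. Keep your antibody and run the experiment as written, comparing each fraction between control and depleted cultures.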